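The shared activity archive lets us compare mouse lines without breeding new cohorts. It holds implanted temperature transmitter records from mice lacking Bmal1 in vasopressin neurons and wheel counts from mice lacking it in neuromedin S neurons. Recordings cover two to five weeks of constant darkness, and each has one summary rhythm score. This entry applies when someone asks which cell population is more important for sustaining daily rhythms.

1. Sort files by instrument before comparing lines. Both knockouts tend to retain weak temperature and home-cage rhythms while gradually losing wheel rhythms, typically after 10–20 days in the vasopressin line. Treating wheels as simply the sharper instrument could manufacture a cell-type difference.
2. Obtain matching readouts for both lines. The present holdings cannot rank them, so request or collect the missing recordings.
3. Align records to the start of darkness and require about four weeks. Shorter files may stop before the decline.
4. Replace summary scores with individual chi-square periodograms for two ten-day blocks, one early and one ending on day 28. An overall score may reflect only the beginning.
5. Report the proportion rhythmic per block after inspecting actograms, running totals and control scores. These checks expose failures caused by inactivity or short blocks.
6. Test the pattern locally, because it is not consistent across laboratories. Record temperature with and without wheels under one protocol, as separate archived cohorts cannot establish that wheels cause a loss.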